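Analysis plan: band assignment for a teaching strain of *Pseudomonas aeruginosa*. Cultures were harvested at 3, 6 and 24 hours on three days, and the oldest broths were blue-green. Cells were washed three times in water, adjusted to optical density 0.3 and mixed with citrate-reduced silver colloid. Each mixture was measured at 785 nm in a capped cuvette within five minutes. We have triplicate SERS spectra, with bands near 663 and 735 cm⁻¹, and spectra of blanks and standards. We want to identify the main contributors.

We will make the usual assignment against nucleobase standards.

That reading can fail when washed cells are dried with the colloid. Drying appears to release their contents, so a normally secreted pigment such as pyocyanin can dominate despite washing, at a growth stage that broth colour does not predict. Our samples stayed liquid in capped cuvettes and were read within minutes. There was no drying step to release the contents, so we need no drying controls or search for a pigment-free harvest time.

1. Remove cosmic-ray spikes and subtract the baseline, using the same settings for every spectrum.
2. Inspect the blank colloid, sterile medium and filtered final wash. Flag any sample band that they share, because citrate and leftover medium can be mistaken for bacterial signals.
3. Confirm from the records that cell density and colloid volume were matched. Molecules compete for silver sites, so density can change the pattern in ways that normalisation cannot repair.
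4. Scale each spectrum to unit length by dividing it by the square root of its summed squared intensities. Average the triplicates within each day and harvest.
5. Compare the averages with standards measured in liquid on the same colloid. Provisionally assign 663 cm⁻¹ to guanine-related compounds and 735 cm⁻¹ to adenine-related compounds, and look for a uracil-related band near 799 cm⁻¹.
6. Check that the weaker bands also agree, since related purines overlap and one peak cannot identify a compound. List unmatched bands as unassigned.
7. Report band positions and relative heights for each harvest, with the spread across the three days.

If the whole pattern matches and the blanks are clean, we will report nucleobase-related compounds as the main contributors under these liquid conditions. The colour of the discarded broth gives no reason to change that assignment.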